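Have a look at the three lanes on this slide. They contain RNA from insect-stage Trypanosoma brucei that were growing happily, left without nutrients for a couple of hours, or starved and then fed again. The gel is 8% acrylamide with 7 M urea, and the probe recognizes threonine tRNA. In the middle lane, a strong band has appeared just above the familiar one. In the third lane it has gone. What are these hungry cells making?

You may be thinking of a precursor, or of tRNA carrying its amino acid, because higher usually means bigger. Yet in this system, the form that appears up there has lost its CCA tail. It is three nucleotides shorter and it runs more slowly. Perhaps it folds differently, since sturdy hairpins can survive urea, but the cause has not been established.

So when tRNA bands sit this close together, identify them by their ends. Strip off any amino acid with mild alkali, then offer the RNA an adapter and a splint that pairs with the complete tail. Intact molecules are ligated and jump up the gel, while tailless ones stay put. A charging shift would have vanished in the alkali, and a precursor would light up with a leader or trailer probe.

Next, sequence all three samples. Reads lacking the tail should rise with starvation and fall with feeding. When ligation, reads and timing agree, label your bands. If you change the tRNA, the organism or the gel, work out the order afresh.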